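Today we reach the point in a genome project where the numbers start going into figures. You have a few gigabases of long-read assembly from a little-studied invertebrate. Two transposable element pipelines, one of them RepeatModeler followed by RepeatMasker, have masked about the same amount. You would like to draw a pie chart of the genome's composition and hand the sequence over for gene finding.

That agreement settles less than it seems to. Both pipelines hunt for dispersed elements, so both can overlook long satellites, which could be one of your largest slices. Only a direct search will tell you. Turn the dispersed repeats into Ns in a spare copy, and search what remains with standalone Tandem Repeats Finder. Combine those hits with RepeatMasker's, counting each base once, for both your total and the softmask you hand over. Give the added bases their own slice. Also quote ranges for classes such as LINEs, because pipelines can mask equal amounts while labeling them very differently.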